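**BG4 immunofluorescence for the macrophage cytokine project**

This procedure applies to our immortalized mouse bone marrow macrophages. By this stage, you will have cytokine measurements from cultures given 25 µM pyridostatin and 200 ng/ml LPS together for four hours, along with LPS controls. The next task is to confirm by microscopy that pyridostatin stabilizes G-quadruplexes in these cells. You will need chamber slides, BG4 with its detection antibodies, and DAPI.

The deciding comparison is pyridostatin against vehicle with LPS left out of both. Do not simply reproduce the cytokine conditions. When LPS arrives with or before the ligand, the BG4 increase can disappear, even though joint treatment still inhibits cytokine induction. The reason is unresolved.

1. **Confirm viability with both agents present.** LPS makes pyridostatin less well tolerated, so treat 25 µM as a likely ceiling. If you lower it, lower it in the cytokine assay too.
2. **Treat two unstimulated chambers for four hours.** Give one 25 µM pyridostatin and the other matched vehicle. This preserves the functional dose and timing while avoiding interference from LPS.
3. **Use spare chambers for LPS alone and LPS plus ligand.** The interaction is known from a single line, ligand and stimulus, so include these whenever any of those changes.
4. **Fix, permeabilize, stain and image all chambers identically.** Differences in handling can imitate a treatment effect.
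5. **Measure BG4 within each DAPI outline.** This excludes cytoplasmic staining.
6. **Calculate R = ligand-only mean ÷ vehicle-only mean.** Obtain one R from each of three independent experiments, since nuclei on a slide are not independent replicates. R consistently greater than one supports stabilization.
7. **Read the LPS chambers only in light of R.** Unchanged or reduced staining there does not overturn a positive R. A pull-down is no sure escape, because the loss can also appear without antibodies.
8. **Pretreat if you need elevated signal in stimulated cells.** Give ligand or vehicle four hours before LPS, because an established increase can survive activation. Collect cytokines on this schedule so that both readouts match.
9. **Add γH2A.X staining for exposures beyond four hours.** Longer treatment may damage DNA.
10. **Limit the conclusion to stabilization at this dose in these cells.** R shows neither that quadruplexes remain elevated during co-treatment nor that they drive the cytokine response.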